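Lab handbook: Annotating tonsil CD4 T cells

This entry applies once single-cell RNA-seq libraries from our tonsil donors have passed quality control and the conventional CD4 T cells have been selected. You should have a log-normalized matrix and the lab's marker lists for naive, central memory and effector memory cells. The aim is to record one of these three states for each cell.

The most expressed genes in a single-cell dataset differ enormously in abundance. Because `score_genes` bins them together, markers among them get unsuitable controls, and the resulting offsets can sweep related states into one label. Our standard is therefore Adjusted Neighborhood Scoring.

1. Merge all donors, because scoring them individually exaggerates batch effects.
2. Rank genes by mean expression, so that neighbors are comparable.
3. Exclude markers ranked in the first 50, since they have no adequate match.
4. For each signature, set its genes aside so they cannot be their own controls, then average the gene means in every run of 100 consecutive genes.
5. Match each marker to the run nearest its mean. This matters most, as it gives the signatures a common baseline.
6. For each cell, average marker expression minus mean control expression across the signature, and record the top-scoring state.
7. Verify that scores center near zero and that the winner varies between independently identified groups, to catch leftover offsets.

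Labels depend on which cells were included and do not establish that a state exists.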